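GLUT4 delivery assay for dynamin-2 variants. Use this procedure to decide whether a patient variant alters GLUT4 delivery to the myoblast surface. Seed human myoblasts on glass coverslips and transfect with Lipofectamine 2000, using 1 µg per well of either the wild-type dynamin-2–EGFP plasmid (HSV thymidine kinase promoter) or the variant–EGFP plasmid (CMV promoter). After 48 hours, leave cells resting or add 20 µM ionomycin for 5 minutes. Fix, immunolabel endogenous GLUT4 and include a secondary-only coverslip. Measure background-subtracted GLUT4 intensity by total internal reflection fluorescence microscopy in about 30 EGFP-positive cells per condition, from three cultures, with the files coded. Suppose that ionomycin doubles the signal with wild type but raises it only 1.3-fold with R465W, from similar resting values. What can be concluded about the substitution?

At face value, R465W impairs calcium-triggered GLUT4 delivery, cutting the rise from 100% to 30%. That reading requires the two proteins to be present in similar amounts, however, and the plasmids use different promoters. CMV is usually much stronger than the thymidine kinase promoter, often by roughly tenfold or more, so equal DNA will probably give far more variant than wild-type protein.

Excess dynamin-2 can itself alter membrane trafficking and cortical actin, so abundant wild-type protein might blunt the response too. Choosing EGFP-positive cells does not match the dose, and similar resting signals do not exclude an effect that appears only on stimulation. Coding and replication cannot remove a difference built into the constructs.

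The weaker response therefore cannot be attributed to the substitution, because sequence and expression level changed together. Put both inserts in the same vector with the same promoter, include an EGFP-only control, and compare cells with matched whole-cell EGFP intensity. A deficit that persists at matched expression would support an effect of R465W.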